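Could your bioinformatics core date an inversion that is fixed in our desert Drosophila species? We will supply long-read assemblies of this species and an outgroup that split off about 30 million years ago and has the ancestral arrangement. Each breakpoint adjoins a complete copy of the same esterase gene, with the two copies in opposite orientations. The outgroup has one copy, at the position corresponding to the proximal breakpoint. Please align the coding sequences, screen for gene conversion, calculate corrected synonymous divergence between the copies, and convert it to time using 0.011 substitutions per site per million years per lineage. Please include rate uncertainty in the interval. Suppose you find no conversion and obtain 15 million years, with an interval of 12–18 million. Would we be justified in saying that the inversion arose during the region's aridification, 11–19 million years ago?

At your rate, 15 million years corresponds to about 0.33 synonymous substitutions per site between the copies, counting both lineages. That is enough divergence to measure and well short of saturation. Gene conversion would make the copies look too young, but your screen makes that less likely, even if it could miss old tracts. Rate uncertainty is already in the interval, and long reads should keep the two copies distinct. I would be reasonably comfortable with the number.

What event started that clock, though? The copies began diverging when the gene was duplicated, and there are two established routes to your arrangement. Staggered breaks can be repaired so that a segment inverts and the sequence between the nicks ends up at both ends, in opposite orientations. Then duplication and inversion have the same age. Alternatively, the gene is first copied to a distant site in reverse orientation, and recombination between the copies later flips the intervening segment. Then the duplication is older, possibly by a long way.

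Your outgroup cannot separate these histories. Its single copy suggests that both events followed the split 30 million years ago, but says nothing about the gap between them. Nor does the absence of conversion help, since one crossover can invert the segment without erasing the differences between the copies. Staggered breaks are common in Drosophila, so simultaneous origin is plausible, but it would be an assumption here.

If the second history is true, a gene duplicated 15 million years ago could have mediated an inversion 3 million years ago, long after aridification, and we would obtain essentially the same estimate. A closer relative with both copies in the uninverted arrangement would reveal that history, if one exists.

So no, that result alone would not justify the statement. We will run the analysis and report a duplication age of 12–18 million years, which sets an approximate upper limit on the inversion's age. An origin during aridification would remain possible but unproven.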